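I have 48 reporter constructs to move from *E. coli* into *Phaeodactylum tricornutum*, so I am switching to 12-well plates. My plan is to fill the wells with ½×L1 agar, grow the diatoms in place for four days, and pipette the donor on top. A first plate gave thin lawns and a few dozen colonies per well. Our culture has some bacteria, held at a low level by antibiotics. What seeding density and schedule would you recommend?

Change the agar as well as setting the density. Each well is both a growth plate and a mating plate, and it should contain 5% LB from the moment you seed it. Diatoms grown with LB reach about twice the numbers and yield about twice the exconjugants cell for cell. Heavier seeding on plain agar would only address the numbers. Your well-controlled bacteria need not deter you, provided a spare well shows no overgrowth under the microscope.

For 500 mL, autoclave 5 g agar in 225 mL water and add 250 mL sterile L1 and 25 mL LB at 50°C. Seed 4 × 10⁷ diatoms per well for next-day mating, halving that for each extra day. Four days therefore needs 5 × 10⁶. Grow at 18°C with light.

Overlay 50 µL of hundredfold-concentrated donor, dry, and incubate for 90 minutes at 30°C in the dark. Allow two days of recovery before selection. Expect roughly 200 colonies per well. Evidence for the size of the gain is slim, so include a few plain wells for comparison.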